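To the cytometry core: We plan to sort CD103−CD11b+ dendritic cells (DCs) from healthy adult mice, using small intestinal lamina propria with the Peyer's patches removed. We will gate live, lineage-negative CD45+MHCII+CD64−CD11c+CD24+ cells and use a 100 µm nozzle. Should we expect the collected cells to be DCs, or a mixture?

Carryover from organised lymphoid tissue is the usual concern, and removing the patches deals with its main source.

You are also relying on markers to establish identity, which fails wherever another population shares them. Fly researchers meet this when a "brain" driver labels nerve cord neurons too, probably producing part of the behaviour under study.

That failure requires the second population to be present. In colon it is: around 30% of this gate's CD103−CD11b+ fraction is CD14+, combining CD26+ DCs with CD26− macrophages that escape CD64 exclusion. Dumping CD14 there would cost real DCs, so CD14 and CD26 must be read together.

Your tissue is small intestine, where both CD14+ subsets are essentially absent in healthy adults. The standard gates are adequate, and you should expect DCs. Bring the panel as described, and we will collect the CD103−CD11b+ fraction as usual.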